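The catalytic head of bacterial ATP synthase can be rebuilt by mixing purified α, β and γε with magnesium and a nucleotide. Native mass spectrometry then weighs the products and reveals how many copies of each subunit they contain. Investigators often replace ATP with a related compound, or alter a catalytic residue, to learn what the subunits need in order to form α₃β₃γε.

Each ligand or mutant needs its own test of ring completion, because the third αβ pair appears especially sensitive to nucleotide-site changes. AMP-PNP can give only α₂β₂γε where ADP and ATPγS give whole rings. Used alone, it would falsely imply a need for hydrolysis.

Compare all three with ATP and no nucleotide. In each spectrum, seek the mass M(γε) + 3[M(α) + M(β)], accepting its absence only when the identically measured ATP control contains it. Results differ between laboratories, so check the pattern for each new enzyme.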